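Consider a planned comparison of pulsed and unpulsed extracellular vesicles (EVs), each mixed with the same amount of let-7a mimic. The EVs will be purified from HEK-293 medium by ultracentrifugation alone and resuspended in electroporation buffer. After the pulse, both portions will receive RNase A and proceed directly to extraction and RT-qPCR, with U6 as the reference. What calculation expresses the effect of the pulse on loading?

Begin with what the assay counts, which is all the target RNA surviving cleanup, wherever it sits. Let C be the normalized baseline signal of the vesicle sample, L the addition due to the pulse, and B any mimic retained on a capture support. In a simple additive model, the measured ratio is

R = (C + L + B) / (C + B) = 1 + L / (C + B).

A large B drives R toward one. This happens with EVs on antibody-coated beads, which adsorb mimic and retain some through washing and RNase. Blocking those beads with poly(A) before adding cargo reduces B.

Here, purification is by ultracentrifugation alone. The samples contain neither capture antibody nor bead material, so B is zero, and R = 1 + L/C. RNase alone is adequate for such free EVs, and adding carrier lowers their measured loading when they are unfrozen.

Run the comparison as planned, without carrier. For each portion calculate ΔCt = Ct(let-7a) − Ct(U6), then report R = 2^(ΔCt unpulsed − ΔCt pulsed).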